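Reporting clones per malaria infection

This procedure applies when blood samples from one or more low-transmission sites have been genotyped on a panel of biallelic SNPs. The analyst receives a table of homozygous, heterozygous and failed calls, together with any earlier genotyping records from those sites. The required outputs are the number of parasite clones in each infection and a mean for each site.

1. In THE REAL McCOIL's categorical method, set maxCOI to the highest clone number credibly supported by independent local genotyping, keeping the starting value M0 within it. This matters most, because generous caps can give wholly homozygous samples very high estimates. Sites share this rule, though their caps may differ.
2. Count infected, genotyped samples, since each locus needs 20 by default.
3. Record missing, heterozygous and homozygous minor-allele fractions per sample, because inflation favours samples rich in missing or minor-allele calls.
4. Compare observed heterozygosity with the mean of 1 − p^m − (1 − p)^m across called loci, for allele frequency p and m unrelated clones. A large shortfall makes the estimate doubtful.
5. Refit with other caps and starting values, since the guidance rests on simulations. Inspect every individual, treating jumps in homozygous samples as artifacts. Raise the cap when samples at it have heterozygosity supporting more clones.
6. Without local records, publish results under several caps, because choosing one from your own estimates is circular.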